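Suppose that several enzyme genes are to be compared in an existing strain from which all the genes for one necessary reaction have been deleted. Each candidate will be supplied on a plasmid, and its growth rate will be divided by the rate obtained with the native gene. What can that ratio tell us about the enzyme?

As a simple model, write growth as μ = min(f(a), c), where f(a) is the rate that activity a could support and c is the most the plasmid-bearing host allows.

Whenever both enzymes could support more than c, μ(candidate)/μ(native) = c/c = 1. Activity has dropped out, and the division also hides how low c is. Plasmid-borne pyruvate decarboxylases in one yeast host show this flattening across about a 30-fold activity range. Other systems must be checked.

Two further references are therefore needed. The wild-type parent gives the recovery, R = μ(native)/μ(parent). A weak but functional enzyme gives the separation, D = μ(native) − μ(weak). Measure both with replicates in assay medium, including empty vector as the baseline. These quantities reveal masking without explaining its origin.

If R is high (about 0.7 can do) and D clearly exceeds replicate scatter, screen by growth. With intermediate values, confirm by assay. If D is near zero, rank by extract activity. When R is low and growth ranking is essential, rebuild the deletions in a healthy parent and measure R and D again.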